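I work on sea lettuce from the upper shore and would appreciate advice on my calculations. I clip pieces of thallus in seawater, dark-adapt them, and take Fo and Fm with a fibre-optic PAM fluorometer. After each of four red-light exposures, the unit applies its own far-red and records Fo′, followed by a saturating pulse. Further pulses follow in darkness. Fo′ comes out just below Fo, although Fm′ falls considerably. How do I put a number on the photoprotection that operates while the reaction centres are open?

With centres open, photochemistry takes most of the excitation, so even considerable quenching lowers fluorescence only slightly. Small instrumental errors therefore matter greatly. In particular, the unit's far-red can strengthen its measuring light, lifting Fo′ towards Fo and making your alga look unprotected.

Replace the thallus with a stable, non-living fluorescent material and read it with and without far-red, changing nothing else. Living tissue will not do, because far-red alters centre closure. Check a non-fluorescent blank for offsets too. Divide all your far-red readings by the standard's on/off ratio.

Then take a constant photosystem I background off every reading. About 30% of Fo is a starting point for leaves, but it may not suit algae, so measure it or explore a wide range. The number you want is (Fo/Fo′ − 1) × Fm/Fo.

For confirmation, take the level F′ just before each recovery pulse and fit Fm/F′ − 1 against Fm/Fm′ − 1 for each piece. These almost simultaneous readings give a slope estimating open-centre quenching as a fraction of closed-centre quenching. It should match your direct ratio, provided centres were almost fully and equally open throughout.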